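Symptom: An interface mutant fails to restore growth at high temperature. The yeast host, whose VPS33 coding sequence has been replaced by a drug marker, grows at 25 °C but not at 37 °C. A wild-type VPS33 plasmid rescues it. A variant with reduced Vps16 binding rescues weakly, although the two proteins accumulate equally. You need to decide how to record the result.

Action: Record impaired function at 37 °C, after the usual repeat with independent transformants beside wild-type and vector controls.

Weak rescue can mislead when a host retains a heat-inactivated version of the protein that competes for the partner. This host has no VPS33 coding sequence, so it makes nothing that could compete or mask a defect. Its heat sensitivity comes from lacking the gene, and no second host is required. Evidence on resident-protein interference is mixed, so check for it separately if you later use a conditional allele.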